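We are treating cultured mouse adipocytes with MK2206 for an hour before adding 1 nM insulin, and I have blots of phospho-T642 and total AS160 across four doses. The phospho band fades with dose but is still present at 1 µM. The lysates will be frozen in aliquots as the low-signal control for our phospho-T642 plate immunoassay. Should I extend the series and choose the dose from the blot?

Yes, extend the series and take the lowest dose at which phospho-T642, normalized to total AS160, reaches its floor. Include unstimulated cells for comparison, and make sure total AS160 stays steady.

Titrating this way overdoses when the goal is to block Glut4 translocation, which can cease while much of the band persists. Your lysates are a control for T642 phosphorylation itself, so the blot measures exactly what you need. Labs report mixed results on how this band responds, so test an aliquot in your immunoassay before freezing the batch.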